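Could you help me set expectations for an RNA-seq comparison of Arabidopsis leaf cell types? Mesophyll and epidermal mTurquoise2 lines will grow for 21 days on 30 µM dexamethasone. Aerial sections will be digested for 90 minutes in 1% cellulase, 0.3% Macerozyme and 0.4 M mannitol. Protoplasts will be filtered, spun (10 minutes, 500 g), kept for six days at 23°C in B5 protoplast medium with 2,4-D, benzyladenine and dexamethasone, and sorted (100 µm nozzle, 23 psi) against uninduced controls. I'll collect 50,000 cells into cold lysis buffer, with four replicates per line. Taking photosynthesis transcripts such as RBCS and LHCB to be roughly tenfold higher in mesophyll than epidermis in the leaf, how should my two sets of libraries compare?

A mesophyll cell entering this procedure is first wounded, plasmolysed and stripped of its wall. Over 90 minutes it induces stress genes, and some photosynthesis transcripts begin to fall, but that is generally too brief to erase a tenfold difference between cell types. The spin and the short, low-pressure sort into lysis buffer add comparatively little. Cells collected at that stage would still largely reflect their origins.

Here, however, the cell spends six days between digestion and sorting, without its neighbours and in medium containing 2,4-D and benzyladenine. This auxin and cytokinin combination drives protoplasts towards callus. Within the first day or two, photosynthetic gene expression falls steeply. Over the following days, surviving cells rebuild walls, remodel their plastids and begin re-entering the cell cycle. RBCS and LHCB messages turn over in hours, so 144 hours leaves essentially none of the original pool. A 90% fall would bring mesophyll down to the starting epidermal level, and a decline of that size or more is plausible. Epidermal survivors meanwhile move towards a similar cultured state.

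Fluorescence would not guarantee preserved identity. Stable mTurquoise2 can outlast the state that produced it, while continued dexamethasone allows new expression in whichever cells now activate the driver promoter. Uninduced controls set the background gate but reveal neither change.

The two sets of libraries should therefore look much more alike than the original tissues, with RBCS and LHCB low in both and the tenfold difference greatly compressed or absent. Wall regeneration, stress and proliferation transcripts should be prominent in both, and any residual differences would describe cultured derivatives. To compare leaf cell types, omit the culture and sort into lysis buffer immediately after digestion and washing, ideally within an hour or so. A comparison of undigested tissue with fresh, unsorted protoplasts would identify the digestion-responsive genes.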